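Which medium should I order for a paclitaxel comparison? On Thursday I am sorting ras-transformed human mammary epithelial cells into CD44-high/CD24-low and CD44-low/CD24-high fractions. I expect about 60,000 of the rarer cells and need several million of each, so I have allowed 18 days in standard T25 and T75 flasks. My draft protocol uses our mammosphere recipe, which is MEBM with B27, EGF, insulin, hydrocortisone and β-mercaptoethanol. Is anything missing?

Best answer: I would change the medium. Once stem-like cells attach, that recipe allows them to give rise to CD44-low/CD24-high epithelial cells in two weeks or less, and you should expect your sorted non-stem cells to die in it. By day 18 you could have one mixed culture and nothing to compare it with. Its reputation comes from suspension culture, where it enriches stem-like cells largely because the others perish.

Try this instead.

1. Collect each fraction at better than 99.5% purity.
2. Plate both in 1:1 DMEM:F12 containing 10% foetal calf serum, EGF (10 ng/mL), insulin (10 µg/mL) and hydrocortisone (0.5 µg/mL). This can hold both phenotypes for around a month.
3. Count the cells and split each culture according to its own growth.
4. Run CD44/CD24 flow alongside unsorted cells each week and on the day you add paclitaxel.

Not every lab sees the same behaviour. If your line is untested, first give both fractions 14 days in each medium and compare survival, markers and appearance.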